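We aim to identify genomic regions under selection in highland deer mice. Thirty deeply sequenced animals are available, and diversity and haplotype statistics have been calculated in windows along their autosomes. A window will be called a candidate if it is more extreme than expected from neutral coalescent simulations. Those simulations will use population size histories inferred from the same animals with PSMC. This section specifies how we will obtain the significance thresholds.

A false boom and crash in the input history would alter simulated neutral variation and could shift every threshold. PSMC can produce this shape with its first interval intact, but breaking that interval up can also induce it. Which happens varies between individuals, so we will settle each mouse's history before simulating.

Each genome will receive three fits differing only in `-p`: `"4+25*2+4+6"`, `"2+2+25*2+4+6"` and `"1+1+1+1+25*2+4+6"`. The intact version is mandatory, as the other two may err together. For each mouse, we will carry forward the fit whose sharpest recent one-interval peak is smallest relative to its higher neighbor, defaulting to the intact version if none spikes. Neither broad increases nor the resulting candidate list will influence this choice.

Chosen fits will be documented, bootstrapped and checked for consistency across mice and with the older portions of the other fits. Where a spike persists throughout, we will treat the period as unknown and calculate thresholds with and without it.

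Smooth histories can still be wrong, and PSMC cannot resolve approximately the latest thousand generations. We will therefore compare the younger epochs with SMC++ before fixing the thresholds.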